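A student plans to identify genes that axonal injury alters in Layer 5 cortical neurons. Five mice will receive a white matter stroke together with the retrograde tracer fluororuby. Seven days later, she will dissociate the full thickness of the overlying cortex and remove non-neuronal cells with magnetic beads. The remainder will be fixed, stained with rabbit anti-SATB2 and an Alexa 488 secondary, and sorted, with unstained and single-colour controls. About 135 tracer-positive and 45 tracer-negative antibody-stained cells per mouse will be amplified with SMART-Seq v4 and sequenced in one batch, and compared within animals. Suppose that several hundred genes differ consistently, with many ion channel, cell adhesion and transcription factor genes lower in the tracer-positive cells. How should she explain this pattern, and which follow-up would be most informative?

I start with dissociation, beads and fixation. These stress cells and damage RNA, but both populations share a tube, so I doubt they explain this pattern. The secondary's fluorescence is covered by the colour controls.

The labels do more. Fluororuby marks injury, but also selects neurons whose axons cross the injection site, probably enriching deep layers. Anti-SATB2 marks excitatory neurons across layers 2–6, including the abundant upper-layer callosal cells. Dissociating the full thickness discards position, so nothing makes her tracer-negative cells Layer 5. Many, probably most, will come from other layers. Normal subtypes differ by hundreds of genes, especially channels, adhesion molecules and transcription factors, and that difference would recur in every mouse.

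I would therefore read the pattern as probably dominated by layer and projection identity, with an injury response mixed in that this comparison cannot isolate. She should first check whether Cux1, Cux2 and Rorb are lower in tracer-positive cells, and Fezf2 and Bcl11b higher. The most informative follow-up is to compare tracer-positive neurons after stroke with tracer-positive neurons from shams injected at the same site, using deep-layer dissection or CTIP2 gating in both. In situ hybridisation within Layer 5 can then confirm the surviving candidates.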